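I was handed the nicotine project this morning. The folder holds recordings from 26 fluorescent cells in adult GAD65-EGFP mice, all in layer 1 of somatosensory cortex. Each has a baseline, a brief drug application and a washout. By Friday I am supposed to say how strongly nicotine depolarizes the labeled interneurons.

First I check where the pipette was, because that decides whether green means inhibitory. Had these been basolateral amygdala recordings, I would suspect that about a third were principal neurons, and I would need CaMKII staining and an independent identity for each cell. But these all come from cortex, where the line is selective for interneurons, and adult layer 1 has essentially no excitatory cell bodies anyway. I will treat them as interneurons, subtract each baseline from the voltage during nicotine, and summarize the responses by animal as usual.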